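A fly geneticist would naturally call a gene essential if both silencing it and cutting it in body cells left flies immobile. Yet flies inheriting no working copy can be healthy. Many injuries sicken a fly, so two separate artifacts possibly just look alike.

A microbiologist likewise trusts a bacterium's genus when several tree-building programs concur. But they all read one sequence alignment, and a few misplaced bases can misdirect every program. Whether methods share an ending or a beginning, they can agree in error.

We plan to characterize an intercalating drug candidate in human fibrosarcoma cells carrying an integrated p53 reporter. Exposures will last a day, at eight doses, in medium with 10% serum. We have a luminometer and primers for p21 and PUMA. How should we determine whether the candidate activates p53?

The tools at hand watch a single outcome, so any other route to that outcome will satisfy both. Increased transcription is our sick fly, and chromatin is the alignment beneath both answers. Doxorubicin and other nucleosome-destabilizing intercalators can light an integrated reporter without p53, and at least one raises endogenous targets too, probably by uncovering poised promoters. We could assign our drug the wrong mechanism. Reports conflict, so this needs checking here.

Matching luciferase and qPCR results won't prove p53 activation. Measure both in matched wild-type and p53-knockout cells, verifying protein loss after treatment. Include etoposide, which damages DNA without evicting histones and should activate only the wild-type reporter, and CBL0137, which should activate both. Space the doses closely, because the response can peak within a threefold range. Report any induction that survives knockout as a p53-independent component.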